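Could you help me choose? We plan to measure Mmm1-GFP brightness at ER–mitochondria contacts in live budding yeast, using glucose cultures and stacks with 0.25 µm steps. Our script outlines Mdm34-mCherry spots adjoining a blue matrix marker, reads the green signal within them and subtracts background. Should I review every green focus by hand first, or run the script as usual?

With tagged Mmm1, I always ask whether one label is deciding what qualifies as the object of interest. If it is, anything else bearing that label slips into the data. That can matter here, because roughly a quarter of cells with C-terminally tagged Mmm1 have foci away from mitochondria and without detectable ERMES partners. A script that picked green spots would average these in with the contacts.

But that error requires Mmm1 to do the picking, and in your script it only supplies a brightness. Your sites are defined by Mdm34 beside a mitochondrion. A stray Mmm1 focus meets neither condition, so it never gets an outline, and reviewing it by hand would remove nothing. Run the script as usual.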